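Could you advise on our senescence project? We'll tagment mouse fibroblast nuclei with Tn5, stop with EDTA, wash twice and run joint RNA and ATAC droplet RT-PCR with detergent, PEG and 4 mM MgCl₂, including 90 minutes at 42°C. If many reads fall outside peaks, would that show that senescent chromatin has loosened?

Consider the long hold after your reaction nominally ends. Samples that remain changeable drift away from the state you meant to capture, much as purified protein dimers can revert to a mixture with monomers in the refrigerator.

Your mechanism would differ: probably magnesium restarts lingering Tn5 on released DNA, while spare adapters prime amplification. You could mistake the resulting background for open chromatin.

Compared with 2 mM, your 4 mM MgCl₂ improves RNA yield but itself lowers the share of reads in peaks. Add 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter-complementary oligonucleotide before encapsulation. Confirm that the share approaches a 2 mM control without losing RNA, then compare senescent and proliferating cells in that supplemented mix.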